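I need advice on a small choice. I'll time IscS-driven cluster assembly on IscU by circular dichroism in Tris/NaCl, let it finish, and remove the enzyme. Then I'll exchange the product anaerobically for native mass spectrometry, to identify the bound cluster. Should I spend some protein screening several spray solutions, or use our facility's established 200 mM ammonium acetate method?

A concentrated supporting salt is worth a thought, because even weak interactions can slow an enzyme when the salt so outnumbers it. Ammonium acetate does this to IscS-driven assembly, so reactions followed live in the spectrometer are run in ammonium formate, after an optical comparison with Tris/NaCl.

But the salt has to be present while the enzyme is working. Your rates will be recorded, your clusters made and your IscS removed before any acetate arrives, leaving nothing for it to inhibit. Save the protein and use the established acetate method. Spray the exchanged product and look for the roughly 174–176 Da that a [2Fe-2S] cluster adds.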